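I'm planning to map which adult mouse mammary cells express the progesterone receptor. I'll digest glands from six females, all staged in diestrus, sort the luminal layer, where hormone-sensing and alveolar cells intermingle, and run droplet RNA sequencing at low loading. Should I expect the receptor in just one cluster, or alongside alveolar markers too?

Variation across the estrous cycle is the usual worry, but your staging covers that. I'd look instead at the assumption that things which start out joined arrive singly. A detector that can't separate them reports one object with everybody's contents. Microscopists meet this when fluorescent parkin crowds onto clustered mitochondria, and a mass of protein scores as one spot.

Your spot is a barcode. A hormone-sensing cell carrying an alveolar neighbor would give you an apparently receptor-positive alveolar cell, so you may see an extra cluster that overstates the receptor's range.

Treat it as suspected doublets. Epithelial estimates run as high as roughly 30% after sorting, probably through surviving attachments, which the loading-based rate ignores. For each mouse, average the two parents' normalized profiles and see whether the cluster matches that mixture at a correlation of 0.99 or better. If it also has raised counts, no private markers and concentrated DoubletFinder calls, leave it off your receptor map.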